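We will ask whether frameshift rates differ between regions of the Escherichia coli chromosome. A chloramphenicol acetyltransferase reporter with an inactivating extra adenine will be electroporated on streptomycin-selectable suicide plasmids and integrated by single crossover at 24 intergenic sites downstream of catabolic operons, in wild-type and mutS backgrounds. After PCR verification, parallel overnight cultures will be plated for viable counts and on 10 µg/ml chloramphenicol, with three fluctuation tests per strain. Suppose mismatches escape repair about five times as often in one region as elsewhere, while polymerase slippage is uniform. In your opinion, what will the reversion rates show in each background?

Let's write the reversion rate as slippage multiplied by the fraction escaping repair, then ask what else differs between our strains.

Could an insertion change the genome-wide mutation rate? To mimic this effect, it would have to raise mutation about fivefold in wild type while leaving mutS unchanged, essentially by impairing mismatch repair. We are inserting downstream of catabolic operons, and single crossover retains the target sequence, so that is unlikely, especially across several sites in one region.

We also have higher copy number near the origin during fast growth, which might affect target number and expression. But as overnight cultures finish replication, each locus has been copied about once per cell produced. Any residual dosage effect should be modest and shared by both backgrounds, so it largely cancels in their ratio. Expression differences would matter only if revertants at some sites failed to grow, and restored acetyltransferase should comfortably handle 10 µg/ml.

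We should therefore see wild-type rates about five times higher in the poorly repaired region than elsewhere. In mutS, rates should be much higher, roughly a hundredfold or more, and approximately uniform across sites. The mutS-to-wild-type ratio will be about fivefold smaller in that region, identifying repair as the source of the difference.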